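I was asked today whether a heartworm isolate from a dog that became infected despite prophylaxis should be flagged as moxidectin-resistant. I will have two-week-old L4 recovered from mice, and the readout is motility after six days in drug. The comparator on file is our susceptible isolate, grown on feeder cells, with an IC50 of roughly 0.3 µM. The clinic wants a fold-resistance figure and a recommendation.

My first problem is that this ratio would mix isolate with rearing history. Even susceptible larvae can need tens of micromolar once they have grown in a mouse. Cultured ones are stunted, however lively they look, and probably just frail. I could report hundredfold resistance where there is none.

So I need the susceptible isolate from mice too, at the same age and in the same medium. Both need doses reaching two to three logs above the filed value: 0.3, 3, 10, 30, 60 and 100 µM, plus solvent-matched vehicle. I'll check for precipitate first and add 200–300 µM only if it dissolves. The size of the rearing effect is poorly established, so I'll include cultured susceptible larvae to see it myself.

I'll divide the clinic isolate's IC50 by that of the mouse-reared reference only if both curves cross 50% immotility. A curve that falls short gives me just a lower bound. Even then, paralysis is not the same as protection in an animal, so I'll recommend independent evidence before anyone calls this resistance.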